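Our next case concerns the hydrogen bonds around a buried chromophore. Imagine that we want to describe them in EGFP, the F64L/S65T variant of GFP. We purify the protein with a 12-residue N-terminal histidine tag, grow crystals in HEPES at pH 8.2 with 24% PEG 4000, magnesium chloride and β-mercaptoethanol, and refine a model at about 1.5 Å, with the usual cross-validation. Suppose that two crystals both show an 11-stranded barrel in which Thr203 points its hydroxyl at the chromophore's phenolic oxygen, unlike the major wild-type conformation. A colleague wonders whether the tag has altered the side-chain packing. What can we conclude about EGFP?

Your colleague's idea is worth putting on a scale. Twelve residues add roughly 1.5 kDa to a 27 kDa protein, at a flexible terminus outside the barrel. Thr203 points into the interior, probably some 20 Å away. To reverse its preference, the tag would have to outweigh a buried hydrogen bond to an anion, worth roughly a few kcal/mol. A mobile surface tail has little means of doing that, and tag-driven repacking should leave displaced strands or neighbours visible at 1.5 Å. Two crystals of one construct don't test the tag, but the geometry makes it an unlikely cause.

You might also ask whether pH 8.2 selects an unusual state. EGFP's chromophore has a pKa near 6, so it is roughly 99% anionic in your crystals against 96% at pH 7.4. The same form dominates in both. Wild-type GFP is mostly neutral, which readily explains its different major rotamer.

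You can conclude that EGFP keeps the 11-stranded barrel and that Thr203 is oriented to donate a hydrogen bond to the chromophore's phenolate, given an oxygen–oxygen distance near 2.7 Å. This fits stabilization of the anionic state favoured by S65T. The hydrogen itself is inferred from geometry, and you don't need an untagged structure to support that reading.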